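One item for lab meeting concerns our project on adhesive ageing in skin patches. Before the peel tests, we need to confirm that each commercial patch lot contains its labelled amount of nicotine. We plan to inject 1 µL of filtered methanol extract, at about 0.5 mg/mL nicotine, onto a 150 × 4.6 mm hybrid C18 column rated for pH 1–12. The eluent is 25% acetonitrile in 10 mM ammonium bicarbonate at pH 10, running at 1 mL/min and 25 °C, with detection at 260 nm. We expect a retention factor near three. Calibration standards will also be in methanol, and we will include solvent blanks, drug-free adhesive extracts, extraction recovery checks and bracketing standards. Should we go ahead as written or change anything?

Your nicotine first has to leave the patch, and an adhesive that swells poorly in methanol could hold some back. Some could also be lost to the filter or by evaporation, since the free base is somewhat volatile. However, you have no drying step, and your recovery checks already address extraction and handling losses.

Soluble adhesive components will come through the filter with it. Any that absorb at 260 nm and coelute should appear in the drug-free extracts. Those that linger on the column could cause late peaks or drift, which your blanks and bracketing standards would reveal.

The injection looks more suspicious, because neat methanol is a stronger solvent than your eluent and could carry nicotine forward, distorting its peak. But this column holds roughly 1.5 mL of liquid, so 1 µL is less than a thousandth of its volume and will be diluted almost immediately. The standards enter in the same solvent too. Diluting into water would gain you nothing and might precipitate adhesive.

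Once in the eluent, nicotine could tail or shift in retention if much of it were protonated. I know its higher pKa to be about 8, so at pH 10 it is roughly 99% neutral, and ammonium bicarbonate buffers well there. That pH would attack ordinary silica, but your hybrid packing is rated for it and is running at only 25 °C. The load is 0.5 µg, comfortably below overload for a neutral compound on a column this size.

With a retention factor of three, nicotine reaches the detector at about six minutes, well clear of the solvent front. By then it is spread through a few tenths of a millilitre. Taking its molar absorptivity as roughly 3,000, I would expect a peak of several tens of milliabsorbance units in a standard cell, far above noise and far below saturation.

Each of these concerns is either too small to matter or already covered by your controls, so I am confident in the method. Go ahead as written.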